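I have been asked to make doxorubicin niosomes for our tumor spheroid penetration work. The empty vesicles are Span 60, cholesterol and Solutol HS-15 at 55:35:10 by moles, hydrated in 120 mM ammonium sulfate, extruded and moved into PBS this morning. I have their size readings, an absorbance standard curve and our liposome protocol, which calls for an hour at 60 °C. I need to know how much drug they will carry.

These membranes are made of Span 60, so the water bath can stay off. Rigid phospholipids need heat to admit doxorubicin, but these niosomes admit it at room temperature. Heating lowers their entrapment, apparently by draining the gradient that holds drug inside.

The PBS must go too, since pH 9 Tris should roughly double entrapment, probably by leaving more drug uncharged. Just before loading, I will exchange into 0.1 M Tris, pH 9.0, and mix nine volumes with one of 1 mg/mL doxorubicin in saline. The tube will sit in the dark at room temperature.

At 15, 30 and 60 minutes I will reserve some suspension, pellet another portion at 4 °C, and dilute suspension and supernatant equally into 1:1 isopropanol and Tris. Concentrations read at 482 nm give percent entrapment as 100 × (1 − supernatant/total).

Some uptake needs no gradient, so I want a control with Tris on both sides, plus a vesicle-free tube to catch precipitation. The temperature evidence is thin, which one heated aliquot can check. I must remove free drug before dosing spheroids.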